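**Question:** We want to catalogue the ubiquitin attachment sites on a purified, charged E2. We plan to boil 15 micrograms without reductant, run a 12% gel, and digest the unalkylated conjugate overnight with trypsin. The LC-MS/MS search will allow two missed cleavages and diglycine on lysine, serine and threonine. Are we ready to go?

**Answer:** Your settings write off one signal before anyone has looked for it. Processing often spares more than expected, and detection seldom needs everything intact. Tuberculosis bacteria, for example, keep their viability stains after formaldehyde has killed them. You have written off the thioester, so your catalogue would omit the active site.

Add cysteine to the +114.0429 Da search. With abundant conjugate, its diglycine can survive your whole procedure well enough to identify. Verify this using your charged E2 and its active-site serine mutant, each with a no-ATP control. Boiling and long alkaline digests can still deplete either linkage, so denature scarce samples in SDS without heating, and consider a short digest with Arg-C Ultra and Lys-C at pH 5 before dismissing an undetected site.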